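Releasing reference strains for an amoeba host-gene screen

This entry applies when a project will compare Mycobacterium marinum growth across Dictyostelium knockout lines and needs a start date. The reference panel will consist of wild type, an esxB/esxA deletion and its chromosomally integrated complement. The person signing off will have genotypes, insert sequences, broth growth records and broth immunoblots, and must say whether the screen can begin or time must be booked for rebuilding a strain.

The customary sign-off demands an EsxA band, which can delay a screen to replace a complement that works. Such strains can restore roughly wild-type growth in Dictyostelium while blank on blots that detect wild-type EsxA.

1. Retain a genetically correct complement that grows normally in broth, because a missing band does not establish failure.
2. Schedule infections of the parental amoeba line with all three strains before booking a rebuild. How often bandless clones rescue is unknown, so yours needs testing.
3. Match starting loads, and wash off and suppress extracellular bacteria, so that fold change reflects intracellular growth. Repeat independently.
4. File expression and rescue separately, since they answer different questions.
5. If rescue is incomplete or absent, recheck the construct and check the lipid PDIM by thin-layer chromatography, because its loss also reduces growth. If both pass, allow time for another clone or construct.
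6. If the complement reproducibly outgrows the deletion and nears wild type, release the panel for growth measurements and start the screen.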